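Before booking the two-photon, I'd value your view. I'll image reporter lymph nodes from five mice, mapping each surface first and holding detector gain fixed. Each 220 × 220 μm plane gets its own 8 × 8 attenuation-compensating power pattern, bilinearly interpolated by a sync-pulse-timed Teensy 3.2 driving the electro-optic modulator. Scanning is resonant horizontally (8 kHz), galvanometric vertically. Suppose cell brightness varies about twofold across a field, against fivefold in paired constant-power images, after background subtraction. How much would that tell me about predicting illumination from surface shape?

It would be good evidence that surface shape predicts much of the power you need in these nodes, provided the patterns come from the maps without being tuned on the resulting images. Going from fivefold to twofold removes a little over half the spread on a log scale.

The part I paused over was whether the Teensy can keep up with the resonant mirror. At 8 kHz, one sweep takes about 62 μs, so the beam crosses each grid interval in roughly 5 to 10 μs over most of the line. That gives the processor several hundred clock cycles per interval, enough for integer interpolation, and its analogue output can follow modest steps within a few microseconds. The modulator should be faster still, and the vertical axis is slow. A lag of a couple of microseconds would shift the pattern by roughly 10 μm, which matters little when attenuation changes smoothly across 220 μm. Besides, a badly delayed pattern would tend to spoil the correction, so it couldn't plausibly explain a consistent improvement across differently shaped nodes.

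With paired fields, fixed gain and background subtracted, I would credit the flattening to your patterns. Since two-photon signal scales with power squared, the remaining twofold spread corresponds to at most about a 1.4-fold spread in effective power, and some of it will simply be reporter expression. I'd book the microscope.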